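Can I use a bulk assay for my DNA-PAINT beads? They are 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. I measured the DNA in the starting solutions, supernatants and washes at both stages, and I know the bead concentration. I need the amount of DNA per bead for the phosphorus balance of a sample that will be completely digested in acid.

Yes, use your bulk measurements. For each strand, subtract the amount recovered in the supernatant and washes from the amount added, and divide by the number of beads. Multiply the moles of each strand per bead by its number of phosphorus atoms, including any in modifications, and add the two contributions. Run a tube without beads to check for losses to plastic, and digest uncoated beads as a blank. Make sure the depletion is comfortably larger than the assay's uncertainty.

Bulk numbers become misleading when someone needs the sites that imagers can bind. On beads assembled like yours, that number can be in the hundreds, about a thousand times below nominal capacity. A binding model would therefore call for counting events across whole beads and inverting a kinetic simulation.

Your sample, however, will be completely digested. Every strand contributes its phosphorus whether or not an imager could have reached it, so accessibility has no bearing on your answer. Total loading is the quantity you need, and counting binding events would not supply it.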